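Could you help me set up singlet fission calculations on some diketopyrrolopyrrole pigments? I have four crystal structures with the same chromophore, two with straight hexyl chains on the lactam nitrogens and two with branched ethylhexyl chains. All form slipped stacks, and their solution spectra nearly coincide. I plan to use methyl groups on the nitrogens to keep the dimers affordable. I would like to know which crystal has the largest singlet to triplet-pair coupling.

Find out where those chains sit before you remove them. Similar spectra show that they barely affect one molecule's excitation, but a chain lying over the next molecule can still change the coupling. In perylenediimides, the effect can approach twofold and can scramble a ranking. That knowledge comes from a narrow range of calculations, so you will need to establish the size for your pigments.

1. Open each complete crystal dimer and mark the chain atoms close to the partner's conjugated system.
2. Cut beyond the marked atoms, leaving their orientation, the slips and the spacing unchanged. Wherever there is a contact, ethyl is the minimum. For ethylhexyl, you may need the branch point and part of each arm.
3. Generate five monomer states: ground, excited singlet, triplet, cation and anion. Try CASSCF(8,8), checking that the active space suits your chromophore.
4. Let both charge-transfer configurations mix into the singlet excitations, then separately into the triplet pair. Leaving them out can cost an order of magnitude.
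5. From the Hamiltonian elements H and overlap S of these initial and final states, obtain V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Examine the dark exciton as well as the bright one.
6. Run each dimer with full and shortened chains at the same inexpensive level. This is the decisive check for a new chromophore. If the couplings differ, restore more carbons, then use the model that passes for production work. Comparing methyl with hydrogen cannot replace this, because both may lack the relevant atoms. Nor can one crystal supply a correction for the rest, since chains can either strengthen or weaken the coupling.
7. Name a winner only if its lead is well above the remaining trimming error. For relative rates, use V² exp(−ΔE/2kT), taking ΔE as the dynamically correlated triplet-pair energy minus the singlet energy.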